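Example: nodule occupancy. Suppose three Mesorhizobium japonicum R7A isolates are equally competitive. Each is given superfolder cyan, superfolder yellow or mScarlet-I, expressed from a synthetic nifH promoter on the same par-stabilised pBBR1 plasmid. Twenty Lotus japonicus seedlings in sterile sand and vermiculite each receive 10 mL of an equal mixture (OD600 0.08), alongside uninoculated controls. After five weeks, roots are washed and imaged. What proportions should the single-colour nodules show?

Let's start with how a nodule gets its colour. Most are founded by one bacterium or a very small group, so we can treat each single-colour nodule as a draw from the inoculum. With equal numbers and equal competitiveness, that draw is even unless the labels alter who gets in or whom we can see.

Could one protein be more costly to make? We would need a sizeable difference during root colonisation or infection to shift occupancy. But the nifH promoter is largely silent until the bacteria are inside the low-oxygen nodule, by which time the contest is essentially settled. The backbone is the same in all three, and par stabilisation limits plasmid loss. Any remaining loss should give us a few dark nodules without favouring a colour.

Next we might worry that fluorescent proteins need oxygen to mature, and that mScarlet-I could lag behind the superfolders. To distort our counts, though, this would have to push whole nodules below detection. Nodules still receive a steady oxygen supply, expression is strong, protein accumulates over days to weeks, and washing and imaging take place in air. We can expect unequal brightness, and perhaps faint signals in the youngest nodules, but mature ones should be scorable. Likewise, cyan has more root autofluorescence to contend with, but a bright infected zone should stand out with suitable filters. If the controls are bare, we can use their roots and the other colours' nodules to judge background.

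So we expect about one third cyan, one third yellow and one third red among the single-colour nodules. Some nodules will contain two colours, or occasionally three, and we tally those separately. Since mixed infection affects all three isolates equally, setting them aside leaves the expected ratio at 1:1:1.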